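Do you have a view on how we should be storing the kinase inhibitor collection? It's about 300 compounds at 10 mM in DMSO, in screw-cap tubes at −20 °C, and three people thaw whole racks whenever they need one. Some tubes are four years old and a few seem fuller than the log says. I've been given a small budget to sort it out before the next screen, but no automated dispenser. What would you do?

I would spend the money on single-use aliquots and keeping water out. The fuller tubes have probably absorbed moisture, as DMSO readily does when opened cold. That dilutes the compounds, encourages precipitation and can hydrolyse some. Repeatedly thawing whole racks makes this more of a worry than age alone.

Start by sorting what you have. Let the tubes reach room temperature while closed, mix, spin, and look for precipitate or excess volume. Any that stay liquid at −20 °C are likely to be very wet. Send the suspect tubes, your key controls and about 20 others of mixed ages for LC-MS, remembering that purity does not establish concentration without a standard. Replace important suspect stocks from powder, and widen the testing if the random sample looks bad.

Then thaw the collection once and split it. Keep masters in polypropylene tubes with O-ring caps, at −80 °C if you have space, although −20 °C is acceptable. With a multichannel pipette, make five to ten sets of 5 to 10 µL daughters in polypropylene V-bottom plates. The collection fits on four 96-well plates with the outer columns free for controls. Use DMSO-compatible foil seals, and bag each set with desiccant. Work one plate at a time, use fresh anhydrous DMSO from small bottles for any dilutions, and spin plates before peeling the seals.

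For everyday use, give people their own small tubes of the popular compounds, with a location map so that they can pull one without warming a rack. Put one person in charge of the masters and log lot, date, volume and thaws in a shared sheet, retesting or replacing after about ten thaws.

If money is tight, buy seals, plates and desiccant first, then analysis and replacements. You do not need a dispenser at this scale. Whatever you keep, confirm screening hits with fresh powder before building on them.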